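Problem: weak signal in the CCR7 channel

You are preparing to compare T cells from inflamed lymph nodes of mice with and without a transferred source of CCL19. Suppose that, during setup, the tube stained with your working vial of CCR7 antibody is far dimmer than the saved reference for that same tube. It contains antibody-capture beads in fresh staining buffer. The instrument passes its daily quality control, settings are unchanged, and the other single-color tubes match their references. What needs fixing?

The likely fault is the antibody conjugate or the amount added.

Weak CCR7 staining has a biological cause when the tube holds T cells from inflamed mouse nodes supplied with extra CCL19. There, ligand bound to the receptor blocks the antibody. Results on that differ between labs, so such cell comparisons are checked using aliquots with and without an acid wash.

This tube holds capture beads, which bind the antibody directly as an immunoglobulin. They have no CCR7 for a chemokine to cover and cannot internalize anything, so ordinary reagent troubleshooting applies.

1. Confirm that the beads are the usual type and capture the antibody's host species and isotype.
2. Look at the vial's expiry date and storage history, since light and freezing damage many conjugates.
3. Vortex the beads and stain two new tubes with the standard amount of antibody, one from the working vial and one from an unopened vial.

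Expect the unopened vial to match the reference. If the working vial is still dim, discard it and record compensation with the new one.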